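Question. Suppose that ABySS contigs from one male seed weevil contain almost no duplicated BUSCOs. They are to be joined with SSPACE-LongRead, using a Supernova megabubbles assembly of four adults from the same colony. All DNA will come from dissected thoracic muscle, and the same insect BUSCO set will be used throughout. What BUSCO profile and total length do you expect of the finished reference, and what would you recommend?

Model answer. Gut microbes and food often swell insect assemblies, but dissected muscle makes them an unlikely problem here.

The important feature is that only one of two inputs is known to represent each locus once. Whenever a merging step can draw sequence from both, surplus copies in either may survive into the output. Alternative versions of one region then look like different regions.

The surplus here lies in the guide, because megabubbles output includes both haplotypes of phased regions. Combining four animals probably increases it. Expect many or most complete BUSCOs to be duplicated, chiefly in pairs, and the single-copy share to fall accordingly. The assembly should also be too long, perhaps by something like a third, although evidence on the size is thin. Overall completeness could look excellent while gene counts are inflated, and a reader might infer extensive gene duplication.

A haplotype-redundant guide can thus make a redundant reference out of clean contigs, and it should be replaced. Sequence a single weevil, export with pseudohap2, and use one pseudo-haplotype alone. Do not take its name as proof that all extra alleles are gone. Run BUSCO on it, map the reads to find stretches at half the normal depth, and set its length against a k-mer estimate from the same animal, ignoring scaffolds shorter than 250 bp. Where these reveal retained allelic copies, apply Purge Haplotigs and reassess before scaffolding.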